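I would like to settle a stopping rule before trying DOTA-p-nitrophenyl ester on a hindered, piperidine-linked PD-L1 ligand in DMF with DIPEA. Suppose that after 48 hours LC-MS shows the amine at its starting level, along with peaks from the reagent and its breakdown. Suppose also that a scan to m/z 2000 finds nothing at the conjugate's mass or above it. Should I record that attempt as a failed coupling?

Most chemists would call it a failure and revisit the conditions, and here they would be right. That verdict can mislead when the amine has been consumed and conjugate is present with extra p-nitrophenyl groups, at 121.02, 242.04 or 363.06 above product mass. Three hours at 70 °C clears those adducts, probably returning them to product. In your scenario, however, the amine is untouched and neither conjugate nor anything heavier appears, so there is no hidden product to recover. Record the coupling as failed, recover your amine, and check the reagent and conditions before repeating it.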